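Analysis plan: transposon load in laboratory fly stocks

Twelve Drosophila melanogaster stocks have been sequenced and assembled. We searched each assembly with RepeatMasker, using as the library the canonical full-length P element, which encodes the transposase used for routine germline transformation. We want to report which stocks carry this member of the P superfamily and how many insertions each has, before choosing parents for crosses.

We will count insertions directly from the annotation. Superfamily totals become misleading when a library entry bears an incorrect name, which then passes to all its hits. Entries lacking transposase evidence therefore need their catalytic domains checked first. Our sole entry encodes the functional transposase that defines the P superfamily, so its classification is already established and needs no further validation.

We will filter hits uniformly, merge fragments from the same insertion, and report presence and copy number for each stock under the existing P label.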